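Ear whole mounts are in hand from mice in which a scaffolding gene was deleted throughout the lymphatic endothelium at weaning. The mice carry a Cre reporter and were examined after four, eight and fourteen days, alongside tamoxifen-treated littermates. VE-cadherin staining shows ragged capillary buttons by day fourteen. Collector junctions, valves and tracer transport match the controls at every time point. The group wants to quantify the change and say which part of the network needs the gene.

The analysis follows from the two ways a capillary can acquire abnormal buttons after a lymphatic deletion. It can lose a protein that its own wall needs, or it can drain into a badly damaged collector. The second route can act within two weeks in otherwise unchallenged young mice, even on capillaries that keep the gene. It is known mainly from ear images, but it is enough to make capillary defects ambiguous whenever collectors fail.

That route requires damaged collectors. In these mice, collector walls, valves and transport are normal both before and during the button change. The usual reading therefore holds, and the defect can be assigned to the targeted segment in which it appears.

1. Use the reporter to confirm recombination in the capillaries being scored.

2. Identify capillaries by their blind ends, lack of valves and network position, with LYVE1 as supporting evidence.

3. Select matching ear regions from mutants and treated littermates, and conceal the genotypes.

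4. Measure button length, spacing and orientation. Healthy capillary junctions are discontinuous, so the presence of gaps is not itself a defect.

5. Set normal ranges from controls of the same age. For each mouse and measure, divide the number of buttons outside the range by the number scored.

6. Subtract the mean control fraction from the mean mutant fraction at each time point. Report this difference with a confidence interval, treating the mouse as the replicate.

A clear excess of abnormal buttons supports a requirement for the gene in capillary endothelium over this period. The group has no collector failure to explain away, so it can report that result without breeding a second line that spares the capillaries.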